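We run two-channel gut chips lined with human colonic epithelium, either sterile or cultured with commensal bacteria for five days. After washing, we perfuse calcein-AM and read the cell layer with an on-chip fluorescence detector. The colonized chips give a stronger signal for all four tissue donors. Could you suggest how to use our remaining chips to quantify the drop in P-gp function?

You have not yet established a drop. Microbes can induce the carboxylesterases that activate calcein-AM, so signal may climb even while P-gp increases. That is unproven in your chips, so compare hydrolysis in epithelial lysates.

Unlike closed colonoids, chips let you sample both sides. Verify the barriers and drug recovery, then dose digoxin, which needs no activation, from each channel in turn, with and without tariquidar. Calculate permeability as transport rate/(area × input concentration). Divide the basolateral-to-apical value by its reverse, and compare that ratio's inhibitor-sensitive part within each donor.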